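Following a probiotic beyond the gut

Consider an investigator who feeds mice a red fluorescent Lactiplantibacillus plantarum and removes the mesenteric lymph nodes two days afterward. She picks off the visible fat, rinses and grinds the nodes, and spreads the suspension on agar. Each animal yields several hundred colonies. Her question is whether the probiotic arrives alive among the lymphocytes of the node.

A colony count pools everything that was dissected, including the capsule and adhering lymphatic vessels. Bacteria held there can supply hundreds to a thousand colonies while the interior remains nearly empty, and cleaning is unlikely to dislodge them all. That range rests on limited evidence and needs checking for each organism.

The investigator should therefore divide her animals between culture and histology. Nodes for histology keep their adjacent tissue. They are fixed, cryoprotected, frozen and cut lengthwise at 10 µm at several depths, then stained for B220 (B cells), CD3 (T cells) and nuclei. Tissue from mice fed unlabeled bacteria defines the background.

Each section is tiled completely at about 40×. Every intact bacterium is assigned to surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. She reports all four counts per mouse, with the share falling in the last two.

Growth on plates together with bacteria in those zones supports live delivery on day two. Growth with only peripheral bacteria establishes drainage and leaves entry unproven.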